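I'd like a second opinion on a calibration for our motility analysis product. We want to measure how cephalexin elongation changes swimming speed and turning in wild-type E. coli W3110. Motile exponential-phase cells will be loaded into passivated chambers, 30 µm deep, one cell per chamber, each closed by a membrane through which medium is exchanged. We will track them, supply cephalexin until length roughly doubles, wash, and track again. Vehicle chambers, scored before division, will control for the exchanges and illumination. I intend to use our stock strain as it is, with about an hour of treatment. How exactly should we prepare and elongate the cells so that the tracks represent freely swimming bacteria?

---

Cephalexin blocks septal wall synthesis while growth continues, so the first issue is whether it also compromises swimming. It can weaken the envelope and cause bulging or lysis, particularly with high doses or long exposure. About one doubling in length is mild, however, and such cells should retain working flagella. Division can resume after washing, which favours prompt tracking.

The stock strain could carry adhesins that promote clumping or attachment. With one cell per chamber there is no partner for clumping, and passivation reduces sticking. W3110 stocks also vary in motility, but loading cells that already swim largely settles that. Neither point justifies engineering the strain.

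Washing by centrifugation or vigorous pipetting could shear flagella, whereas exchange through a membrane avoids that handling. The vehicle chambers cover remaining effects of fresh medium and light. The membrane and floor do also act as hydrodynamic boundaries, curving paths and suppressing turns even without adhesion. Yet cells roughly 4 to 8 µm long have reasonable clearance in the middle of a 30 µm chamber, so this is a matter of selecting track segments.

The plan is likely to work with the stock as it is. Grow cells in tryptone broth at about 30 °C to mid-exponential phase, load them gently, and record the baseline. Supply freshly prepared cephalexin through the membrane in the same growth medium, with 20 µg/mL as a reasonable starting concentration. Stop when length has doubled, treating the hour as approximate, then wash and track promptly in the baseline medium at the same temperature. In both recordings, use segments near mid-depth and away from the side walls. Those tracks should be a good approximation to free swimming.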